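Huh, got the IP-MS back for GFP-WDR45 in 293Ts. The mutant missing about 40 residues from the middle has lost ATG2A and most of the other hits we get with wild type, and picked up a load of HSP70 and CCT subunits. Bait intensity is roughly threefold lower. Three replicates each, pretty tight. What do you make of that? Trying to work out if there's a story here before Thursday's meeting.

The mutant is most likely misfolded. WDR45 is a seven-bladed beta propeller, and 40 residues is about a blade's worth, so the deletion probably disrupts the whole fold. Losing most partners, gaining HSP70 and CCT, and recovering less bait all fit. It doesn't show that those residues bind ATG2A, and tight replicates can't separate those explanations.

Before Thursday, normalize the hits to bait, leaving out peptides from the deleted region. If ATG2A falls only about threefold, lower bait could explain it, and check that "lost" doesn't just mean it slipped below detection. Map the deletion onto the AlphaFold model to see whether it removes core strands or a surface loop. If you have cells going, look for GFP aggregates and blot soluble and pellet fractions.

Whether there's a story depends on where the mutant came from. If it's a patient allele, loss of function through misfolding is a worthwhile result, which I'd follow with a cycloheximide chase and rescue in knockout cells. If it was designed to map binding, switch to surface point mutations guided by the published WIPI4-ATG2 structures. You want one that loses ATG2A while keeping normal expression and other partners, without attracting chaperones.

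For the meeting, I'd show the bait-normalized plot beside the model and say, "The deletion causes broad partner loss and chaperone recruitment, consistent with a folding defect."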